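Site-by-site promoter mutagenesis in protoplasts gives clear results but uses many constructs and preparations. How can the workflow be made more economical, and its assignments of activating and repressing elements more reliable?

I'd replace the site-by-site scan with a coarse block scan in 96-well format, then dissect only the blocks that change expression or contain likely repressor sites.

1. Substitute 20 to 30 bp blocks, guided by conservation and motifs, keeping the length constant to preserve spacing. Assemble synthetic fragments by Golden Gate.
2. Put firefly and a reference luciferase on one plasmid to halve the preparations and reduce transfection noise.
3. Start with 10,000 to 20,000 protoplasts and 2 to 5 µg of clean DNA per well, titrating downward. Run three wells per construct on three independent protoplast batches, with wild-type and minimal-promoter controls on every plate. Analyze log ratios with batch as the replicate.
4. Confirm each hit with two unrelated substitutions and a fresh DNA preparation, since mutations can create sites and preparation quality can mimic an effect.
5. Test key sites in pairs to expose redundancy and anti-repression. An apparent activating site that becomes dispensable when a repressor site is removed may work by opposing that repressor. A repressor site held in check this way can look inert or even weakly activating when mutated alone, so pair your strongest loss mutants with a few such candidates and look for restored expression. How common this is remains unclear, so limit the pairs to repressors expressed in your cells.
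6. Coexpress or knock down the candidate factor, checking that the response depends on its site.

Beyond roughly 100 variants, a pooled barcoded assay read by sequencing is usually more economical, with at least ten barcodes per variant. Either way, confirm the main assignments in intact tissue, because protoplasting induces stress responses.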